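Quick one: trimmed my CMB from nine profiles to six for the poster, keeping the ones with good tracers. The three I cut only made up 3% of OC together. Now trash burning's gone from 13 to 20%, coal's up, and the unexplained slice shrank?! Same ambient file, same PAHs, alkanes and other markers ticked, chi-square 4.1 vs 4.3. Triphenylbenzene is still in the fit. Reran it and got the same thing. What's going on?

Most likely the three you cut supplied little OC but a large share of your PAHs or alkanes. Was one natural gas or LPG? It has no unique tracer but can be very rich in PAHs. Those markers are still ticked, so the model scales up trash and coal to cover them. If those profiles carry more OC per unit of marker, losing 3% can add far more, and the unexplained slice shrinks without anything being better explained.

Triphenylbenzene is only one weighted vote, so it can be outvoted. Check its calculated/measured ratio in both runs. If trash is its only source, the ratio will have risen by about half, and overprediction would suggest that 20% is too high. Chi-square can hide this because it pools all species, and dropping profiles adds degrees of freedom.

Look at which markers the three supplied in the old run, then restore them one at a time, starting with gas if you cut it. I'd expect one or two to undo most of the shift. If trash and coal instead jump around with large standard errors, suspect collinearity too, and merge the sources you can't separate.

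For the poster, I'd keep the nine-profile fit and group the small three as "other sources". A fuel burned locally belongs in the fit if it supplies much of any marker, however little OC it adds. If you need six, untick the markers those three dominated and check that trash falls back. If it stays sensitive, report 13 to 20% depending on the profiles used.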